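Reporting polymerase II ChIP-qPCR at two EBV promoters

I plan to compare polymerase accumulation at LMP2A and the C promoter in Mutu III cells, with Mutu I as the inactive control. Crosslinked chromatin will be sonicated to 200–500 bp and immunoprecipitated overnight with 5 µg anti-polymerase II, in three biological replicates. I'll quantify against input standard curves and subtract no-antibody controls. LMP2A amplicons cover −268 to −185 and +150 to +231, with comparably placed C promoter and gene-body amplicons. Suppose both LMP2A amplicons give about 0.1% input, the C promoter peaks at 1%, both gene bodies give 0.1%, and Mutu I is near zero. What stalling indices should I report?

ChIP recovers whole fragments attached to polymerase, so each amplicon reports occupancy over a few hundred bases around it. The stalling index is the promoter-proximal signal divided by the gene-body signal.

Your LMP2A amplicons leave a 335 bp gap containing the usual pause site, at roughly +30 to +60. Could a peak hide there? A fragment needs only about 200 bp to span that site and the entire +150 to +231 amplicon, and about 300–330 bp to span the upstream one. Your 200–500 bp chromatin would therefore carry a substantial pause signal into these amplicons, especially the downstream one. Comparably placed primers also detect the C promoter peak.

Report a stalling index of **about 1 for LMP2A** (0.1/0.1) and **about 10 for the C promoter** (1/0.1), calculating each per replicate and giving the mean and spread. Polymerase accumulates strongly at the C promoter, with no evident accumulation at LMP2A. Give Mutu I as background-level occupancy without an index, since a ratio of near-zero values is meaningless.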